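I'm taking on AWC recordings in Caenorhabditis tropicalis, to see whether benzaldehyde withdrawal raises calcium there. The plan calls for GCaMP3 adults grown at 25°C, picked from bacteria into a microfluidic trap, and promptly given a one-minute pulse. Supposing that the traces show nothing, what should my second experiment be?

Every animal would enter the assay from one kind of housing, and housing leaves aftereffects. C57BL/6J mice kept alone from a day before watching others learn fear later learn it less well themselves, though no one knows why.

For my worms, the lingering influence could be food. I might report a species difference when I had only sampled a well-fed state.

In C. elegans, wild-type adults straight from food can lose the AWC removal response entirely. Evidence across laboratories is mixed, and extending it to this species is a guess that needs testing. Before increasing the odor, I'll compare 0, 15, 30, 60 and 120 minutes on food-free plates, with ten new animals each and buffer-only controls. Starved C. elegans will check the rig that day. If feeding is responsible, responses should appear with deprivation, and I'll standardise on the shortest effective wait.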